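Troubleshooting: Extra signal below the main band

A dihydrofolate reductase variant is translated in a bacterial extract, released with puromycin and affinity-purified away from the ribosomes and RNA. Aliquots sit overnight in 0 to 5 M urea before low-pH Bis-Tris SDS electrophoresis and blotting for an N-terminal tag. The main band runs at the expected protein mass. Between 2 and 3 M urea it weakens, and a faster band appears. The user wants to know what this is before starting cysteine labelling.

The likely cause is proteolysis, and you should troubleshoot it in the normal way. Moderate urea can loosen a protein while leaving a contaminating protease active. Higher concentrations may disable the protease too, which would confine the fragment to the middle lanes.

A faster band can have a harmless explanation when the sample is peptidyl-tRNA from stalled ribosomes. That species can migrate further after incubation at intermediate urea, and RNase A digestion levels the lanes by removing the tRNA. Here, however, the chains were released and purified before they met urea. They carry no tRNA, so that explanation does not apply and there is no reason to run an RNase series.

1. Check the markers and dye front. Rerun the samples if the gel is visibly distorted, although distortion would rarely produce a separate band.
2. Incubate fresh protein at an affected urea concentration and take samples immediately, after two hours and the next morning. A fragment that accumulates as the main band fades supports cleavage.
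3. Repeat the incubation with a protease inhibitor cocktail. Suppression of the lower band supports the diagnosis, though no cocktail blocks every protease. Avoid inhibitors that modify cysteine in samples intended for labelling.
4. If the identity remains uncertain, use mass spectrometry or an antibody against the other end. The fragment retains its N-terminal tag, so expect material to be missing from the C-terminus.
5. Remove the contaminant with a further purification step, such as size exclusion. Keep the protein cold, and shorten the incubation as far as equilibration allows.
6. Repeat the urea series and confirm that it gives one level band of steady intensity.

You can then label the protein and calculate labelled/(labelled + unlabelled) with standard boxes across each row, keeping the signal within the linear range. Do not count the fragment as intact unlabelled protein, because it may have lost the cysteine or have a different stability.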